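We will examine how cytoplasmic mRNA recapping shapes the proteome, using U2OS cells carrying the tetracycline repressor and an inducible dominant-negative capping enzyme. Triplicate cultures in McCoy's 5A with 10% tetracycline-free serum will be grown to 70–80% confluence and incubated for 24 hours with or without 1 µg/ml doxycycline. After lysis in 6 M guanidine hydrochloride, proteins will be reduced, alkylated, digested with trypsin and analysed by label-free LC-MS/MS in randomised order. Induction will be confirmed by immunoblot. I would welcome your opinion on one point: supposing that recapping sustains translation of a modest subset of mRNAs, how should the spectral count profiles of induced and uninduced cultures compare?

Induced cultures differ from their controls in two respects: they express the dominant-negative enzyme, and they contain doxycycline. Doxycycline can inhibit mitochondrial translation and thereby alter metabolism and stress responses. To overturn the comparison, however, it would have to shift many well-sampled proteins by roughly 1.5- to 2-fold, the scale that spectral counting readily detects. At 1 µg/ml, about 2 µM, for only 24 hours, its effects are likely to be much smaller. Its most direct targets are the thirteen mitochondrially encoded proteins, which are hydrophobic and contribute very few spectra. Repressor-only cells treated with doxycycline would help in attributing individual mitochondrial or stress-related hits, but the drug is unlikely to reshape the overall profile.

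A second consideration is that protein abundance lags behind translation. As a rough example, a protein with a 48-hour half-life in cells doubling every 30 hours would fall to about 40% of its initial level after a day without synthesis, and to about 70% if synthesis were halved. The time needed for induction, and slower growth near confluence, would reduce these changes further. This limits the number of detectable targets, favouring short-lived, strongly dependent proteins with adequate counts, without changing the expected direction.

The two profiles should therefore be very similar overall, with largely the same proteins identified and normalised counts lying close to the diagonal. Correlation between conditions should be nearly as high as that between replicates, with the greatest relative scatter at low counts. Against this background, a small group of proteins should be modestly reduced after induction, and some others may rise or fall through secondary effects. Capping enzyme peptides should increase because the transgene is expressed. Close global agreement is thus what the hypothesis predicts, and the reproducibly decreased proteins are the candidates for dependence on recapping.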